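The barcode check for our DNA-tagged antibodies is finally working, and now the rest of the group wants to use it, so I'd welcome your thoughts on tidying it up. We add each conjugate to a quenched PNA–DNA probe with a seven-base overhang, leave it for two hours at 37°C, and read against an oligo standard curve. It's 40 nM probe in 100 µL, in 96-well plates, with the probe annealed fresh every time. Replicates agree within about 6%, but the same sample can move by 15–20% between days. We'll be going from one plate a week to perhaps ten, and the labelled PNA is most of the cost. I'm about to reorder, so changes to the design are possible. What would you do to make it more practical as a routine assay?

I would first stop annealing fresh each time. With 6% agreement within a plate, the daily probe and standard preparations are the likeliest sources of drift. Anneal one large batch at 2 to 5 µM, check its background, and freeze single-use aliquots in low-binding tubes. Aliquot the standards too, and run one reference conjugate on every plate. Confirm that thawed probe matches fresh before switching.

To cut cost, move to 20 µL in black, non-binding 384-well plates, keeping 40 nM. That uses a fifth of the PNA without changing the kinetics. Seal well, spin down, and include 0.02% Tween 20. If you prefer 96 wells, half-area plates at 40 to 50 µL are an easier step.

Run one time course with both conjugate and free oligo, since DNA displaces DNA from PNA slowly and a seven-base overhang may not finish in two hours. If either is still rising, timing and temperature will affect the result, and the oligo curve may misread the slower conjugate. Incubate longer, or extend the overhang to ten bases by shortening the DNA, checking that background stays low. Unlike with all-DNA probes, bases beyond six still add speed, so this could shorten the wait severalfold. The gain depends on sequence, so repeat the time course before cutting the incubation.

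Before reordering, try an all-DNA probe alongside, since with purified conjugates it may work equally well, and probably faster, for much less. Keep PNA if nucleases or background demand it, and order one large lot. Ten full 96-well plates currently use about 4 nmol weekly, so size the order after testing the smaller volume.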